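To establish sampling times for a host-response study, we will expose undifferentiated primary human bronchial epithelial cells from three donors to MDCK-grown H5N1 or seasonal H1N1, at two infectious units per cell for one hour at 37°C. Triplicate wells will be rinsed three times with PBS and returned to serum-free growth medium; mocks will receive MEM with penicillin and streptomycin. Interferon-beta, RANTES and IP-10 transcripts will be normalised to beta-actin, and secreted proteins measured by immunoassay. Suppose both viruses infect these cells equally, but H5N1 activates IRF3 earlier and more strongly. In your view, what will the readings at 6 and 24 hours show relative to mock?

IRF3 acts directly at the interferon-beta and RANTES promoters and contributes to IP-10 induction, which secreted interferon then amplifies. At two infectious units per cell, roughly 85% of cells would be infected if the titre applies to these cultures, so early readings do not depend on viral spread. With equal infection, earlier IRF3 activation should translate into earlier transcription.

The mock does not contain everything in an MDCK harvest, so endotoxin or other carryover could be mistaken for a viral effect. To change the interpretation, it would have to rival infection as a stimulus and, to explain the ranking, be concentrated in one stock. Bronchial epithelial cells respond weakly to endotoxin, particularly without serum to supply soluble CD14 and LPS-binding protein. Exposure lasts only an hour and is followed by three rinses, and nothing suggests contaminated stocks. A substantial interferon-beta response from this source is unlikely.

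Influenza host shutoff and cell damage can also lower beta-actin RNA, inflating normalised values by 24 hours. That could shift late fold changes severalfold, which would be apparent in the raw actin values, but it should matter little at 6 hours and cannot inflate the secreted protein readings.

At 6 hours, H5N1 should show clearly raised interferon-beta transcripts, with RANTES and IP-10 also rising, while H1N1 shows a smaller increase or remains near mock. Secreted proteins will probably be low or undetectable because they lag behind transcription. At 24 hours, both infections should exceed mock, with more accumulated RANTES and IP-10 protein after H5N1. The transcript gap may narrow as H1N1 catches up and the H5N1 interferon-beta signal passes its peak, and interferon-beta protein may remain near the assay limit. The two times are suitable, with 6 hours best for the early transcript difference and 24 hours for secreted chemokines.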